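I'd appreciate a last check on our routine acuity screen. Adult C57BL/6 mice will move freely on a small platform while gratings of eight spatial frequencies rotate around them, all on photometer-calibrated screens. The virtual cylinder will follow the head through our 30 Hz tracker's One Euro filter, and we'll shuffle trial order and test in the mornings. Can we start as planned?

Most reviewers would ask about unequal screen brightness, which your calibration already covers. What catches my eye is that influence runs both ways: the animal steers the scene, and the scene can disturb the animal.

In such an arrangement, a sharp response by the equipment can draw a sharp response from the subject, and so on around. The equipment then generates some of the behavior that it was built to measure.

The One Euro filter smooths least when movement is fastest, so a sudden head movement passes almost straight to the cylinder. Stripes abruptly enlarge on one side, which the mouse probably takes for an oncoming object, and its recoil moves the cylinder once more. This rests on qualitative observation, and the effect on thresholds hasn't been measured, but disrupted following could make healthy mice look impaired.

Replace that filter with one that keeps recentering slow even during sudden movements. A plain moving average of about 20 frames is a reasonable start. Don't substitute a dead zone, which also lets large jumps through. Apply the average only to the cylinder's center, leaving stripe rotation and the head angles used for scoring alone.

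Next, put a few live mice on the platform, since recorded video can't be startled. Plot head and center positions, and search for runs in which a shift precedes a jerk that causes another shift. Widen the window little by little until those runs vanish, and lock it for the whole screen.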